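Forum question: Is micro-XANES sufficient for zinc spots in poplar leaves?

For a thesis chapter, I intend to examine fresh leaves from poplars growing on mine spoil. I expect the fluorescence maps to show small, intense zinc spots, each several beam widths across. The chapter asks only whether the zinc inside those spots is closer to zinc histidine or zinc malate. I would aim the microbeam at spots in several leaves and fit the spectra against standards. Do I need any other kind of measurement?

Best answer: Your plan suits your question. People run into trouble when they stretch point spectra into a statement about an entire leaf. In zinc-rich spinach, for example, hotspots and ground tissue can suggest different dominant ligands even when points on and off the hotspots look much alike, so whole-leaf claims call for a bulk spectrum.

Your chapter concerns only the zinc inside the spots, and that is what the microbeam measures. Whatever binds zinc elsewhere in the leaf cannot change your answer. A bulk spectrum would just blend your target with zinc you are not asking about.

I would run it in the usual way.

1. Calibrate the energy against zinc foil, and put samples and standards on that same scale. The zinc histidine edge lies only about 1 eV below that of zinc malate, so a small offset can bias a fit.

2. Mount each leaf fresh, and keep it from drying during the measurement.

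3. Map the zinc fluorescence and select spots across your leaves. Note the intensity of each relative to the rest of its map, allowing for thickness.

4. Centre the beam on each spot and collect successive scans. Compare them before averaging, and leave out any that show progressive change under the beam.

5. Normalise the spectra consistently and fit them all with the same standards. Look at the white line as well as the edge position, since it is lower and broader for zinc histidine than for zinc malate.

6. Tabulate each spot's fit beside its relative zinc loading, so that readers can see what you sampled and how much the spots vary.

Go ahead with the microbeam alone, and word your conclusion as a statement about zinc in the hotspots.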